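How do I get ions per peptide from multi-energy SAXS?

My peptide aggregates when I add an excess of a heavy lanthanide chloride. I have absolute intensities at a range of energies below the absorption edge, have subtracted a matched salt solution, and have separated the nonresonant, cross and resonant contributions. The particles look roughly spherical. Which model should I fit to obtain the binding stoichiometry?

Use spheres with three intermixed ingredients: peptide·Lnₓ, free LnCl₃ and water. Aggregates can hoard salt beyond what your blank removes, and a homogeneous model calls all of it bound, which can overshoot about tenfold.

Give complex and salt their own densities and volume fractions, include both in the contrast, and refine against all three contributions with n_Ln = x·n_complex + n_salt. Your stoichiometry is x, whereas n_Ln/n_complex still contains the salt. Several splits may fit equally well, so keep the bounds physical and verify with ICP-OES and ultraviolet absorbance on washed aggregates.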